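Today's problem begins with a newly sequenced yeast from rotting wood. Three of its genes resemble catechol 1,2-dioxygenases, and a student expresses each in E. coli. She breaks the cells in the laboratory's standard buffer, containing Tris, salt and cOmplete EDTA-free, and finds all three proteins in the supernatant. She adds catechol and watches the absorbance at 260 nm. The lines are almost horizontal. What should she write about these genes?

A quick verdict of "misannotated" could condemn three working enzymes. The protease inhibitor she added to protect them can cut a yeast catechol dioxygenase to roughly a twentieth of its normal rate. The words "EDTA-free" do not promise that a product suits your enzyme. For now she should write "inconclusive, inhibitor interference suspected."

Here is how she settles it. First, she grows fresh cells and divides each pellet. She lyses both portions cold, near pH 7.5 and without EDTA, putting the cocktail in only one. Why not just desalt yesterday's extract? Because we do not know whether the effect can be undone.

Second, she goes directly to the spectrophotometer. A day of refrigeration can halve crude activity, and liquid nitrogen can wipe it out. She records absorbance at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, alongside empty-vector and known-active controls.

Third, she subtracts the empty-vector change per minute, multiplies by the assay volume, and divides by the product of 16.8, the path length in centimetres and the sample volume. That gives units per millilitre.

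Fourth, she returns the cocktail to a little of the untreated extract, matching the original dose and time. This is the pattern to remember: activity that appears when you leave it out and falls when you put it back confirms interference. She scores that gene functional and revisits her earlier negatives.

If the unprotected protein degrades, she can test inhibitors singly, or purify quickly, desalt and refrigerate. If fresh, inhibitor-free extract is still inactive, then iron loading, tag placement and alternative substrates deserve attention.

Bear in mind that this warning rests on one enzyme, and the responsible ingredient is unidentified. Her split pellets will tell her whether it holds for these three.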